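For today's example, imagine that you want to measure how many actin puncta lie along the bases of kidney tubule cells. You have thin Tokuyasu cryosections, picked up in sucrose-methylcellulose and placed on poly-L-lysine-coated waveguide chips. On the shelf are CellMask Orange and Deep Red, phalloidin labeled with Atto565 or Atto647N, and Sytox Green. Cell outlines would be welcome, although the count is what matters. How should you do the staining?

Most of you would apply the membrane dye and then the phalloidin. That pairing can scatter dense bright spots over the chip in the actin channel, and you might count them as puncta. Phalloidin without the membrane dye does not do this. Choosing other colors from that shelf won't rescue you, because the spots occur with both phalloidins and both CellMasks. The evidence is qualitative, and the mechanism is unknown.

So give up the outlines. First, remove the cryoprotectant with three 10-minute PBS washes at 37 °C. That works for kidney, although the best temperature varies between samples. Second, apply Phalloidin-Atto565 at 1:100 in PBS for 15 minutes, and wash twice in PBS for 5 minutes each. Third, apply Sytox Green at 1:500 for 10 minutes, and repeat those two washes.

What if your question later demands membranes too? Then check before you collect data. Put neighboring sections in separate wells, and give one phalloidin, one CellMask and one both. Record every channel with identical settings, at low and high magnification, over tissue and over bare chip. Spots from a single stain point to that stain's own aggregation, sticking or bleed-through.

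If you see no spots, co-stain. If they require both stains and stay off the tissue, mask them. If they overlap tissue, removing them could remove real puncta, so first try adjacent sections on separate chips, at the price of fine colocalization. The spots are known from unblocked sections given CellMask first, but neither blocking nor reversing the order is a proven cure.

You should also expect a separate background from membrane dye sticking to the chip. Bleach it before recording if that improves contrast, but don't rely on bleaching to clear spots.

Were you merely finding brush borders, co-staining would be fine. Today you are counting puncta, so leave the CellMask on the shelf.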